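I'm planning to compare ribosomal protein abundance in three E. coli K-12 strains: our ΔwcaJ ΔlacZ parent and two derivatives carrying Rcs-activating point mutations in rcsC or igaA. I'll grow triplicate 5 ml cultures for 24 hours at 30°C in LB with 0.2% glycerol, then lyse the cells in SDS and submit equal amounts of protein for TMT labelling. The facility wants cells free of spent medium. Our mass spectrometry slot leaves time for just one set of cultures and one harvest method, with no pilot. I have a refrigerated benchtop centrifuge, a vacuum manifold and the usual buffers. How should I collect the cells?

These will be dense stationary cultures, so 5 ml should give ample protein. What matters is recovering the three strains equally well and washing away the LB, whose peptides could inflate the protein assay and consume TMT reagent.

The Rcs mutations give me pause. Pelleting works well for ordinary, nonmucoid K-12, but Rcs activation drives colanic acid production, especially at lower temperatures. Mucoid cells form loose, slimy pellets that trap medium and slip away during washing, which would affect the mutants more than the parent.

However, all three strains lack wcaJ. Its product transfers the first sugar onto the lipid carrier, so colanic acid cannot be assembled however strongly the operon is induced. Neither glycerol nor growth at 30°C bypasses that step. Because the block comes at the start, I also wouldn't expect stalled intermediates to tie up the carrier and weaken the envelope. Rcs can influence other surface polymers, but I see little reason to expect enough material to prevent pelleting.

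Could the time spent spinning distort the result? That would concern me for metabolites or ribosome positions, but ribosomal protein abundance should barely change in twenty minutes on ice. Filtration would therefore buy speed you don't need, while risking clogged membranes and uneven recovery. Differences in final density should be largely handled by submitting equal protein, and modest differences in cell size shouldn't matter with a sufficiently firm spin.

I would collect all nine cultures by centrifugation at about 5,000 × g for ten minutes at 4°C. Wash twice in 5 ml of ice-cold PBS, remove the last liquid with a pipette, and snap-freeze the pellets for SDS lysis. PBS also avoids carrying amines from Tris into the labelling. My one check would be to look for a compact pellet and clear supernatant before each decanting, extending the spin for all tubes if any remains cloudy. I am confident enough in this ordinary harvest to use it without a pilot.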